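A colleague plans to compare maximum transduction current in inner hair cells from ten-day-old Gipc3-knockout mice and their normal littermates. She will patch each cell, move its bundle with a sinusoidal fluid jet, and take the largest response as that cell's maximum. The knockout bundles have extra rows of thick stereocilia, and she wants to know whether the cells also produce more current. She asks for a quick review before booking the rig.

The plan will underestimate the knockout current. With a sinusoid alone, these cells give an apparent maximum much like that of controls, yet the same stimulus evokes more after an excitatory offset step. Most likely, the sinusoid never bends the bundle far enough to open every working channel. Extra pressure is a poor remedy, since it can pull the rows apart and cost her current.

She should raise the drive until the peaks flatten, stopping short of row separation. Each sweep should then contain a burst, a step toward the tallest row, and an identical second burst. She can try a small step first and enlarge it until the second response levels off, watching the bundle as she goes.

Interleaved pairs without the step will show what repetition does, and a small stimulus before and after will reveal lasting change. Sweeps taken after rows separate must go, and peaks that never flatten count as lower bounds.

I would approve the plan once both genotypes receive this sequence and she reports the currents from both bursts.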